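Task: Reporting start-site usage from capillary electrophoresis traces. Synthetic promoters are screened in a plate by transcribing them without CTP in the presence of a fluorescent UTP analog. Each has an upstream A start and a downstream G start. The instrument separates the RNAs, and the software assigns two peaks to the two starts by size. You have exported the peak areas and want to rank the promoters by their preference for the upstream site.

Check: For each construct, subtract each start position from the first few positions requiring C. Polymerase can escape the first stop through misincorporation or residual CTP. If a downstream chain ending at a later stop matches the upstream length, sizing in a capillary cannot establish its origin any more than a gel can. Your ranking could then reflect leakiness. Constructs with resolved, noncoinciding products need no correction.

Remedy: Rerun ambiguous constructs in the same mixture, including the analog, with γ-32P GTP added to mark downstream 5′ ends. Avoid phosphatase, include an inactive-enzyme control, and image the radioactivity on a denaturing gel. Label in the longer product shows read-through. Call the long-to-short radioactive ratio r.

Calculation: Let S be the short peak's area divided by its number of labelable positions, and let n and m count those positions in the read-through and upstream RNAs. Then D = S(1 + r), U = (long-peak area − rSn)/m, and the upstream fraction is U/(U + D). This assumes that fluorescence scales with those counts, turnover is similar and later read-through is negligible.

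List untested ambiguous constructs as lying between zero and their apparent upstream fraction.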